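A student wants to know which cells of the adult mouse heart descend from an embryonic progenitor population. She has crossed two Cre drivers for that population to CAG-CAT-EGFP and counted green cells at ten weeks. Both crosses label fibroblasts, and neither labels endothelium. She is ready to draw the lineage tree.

A descendant looks green only after three successive events. For each cell type, assuming no false positives,

L = F × R × E × D.

L is the labelled fraction and F the fraction with a history of Cre expression. R, E and D are the successive conditional probabilities of recombination, continued expression and detection.

Zero L therefore implies zero F only when R × E × D is appreciable. Switching drivers leaves E and D untouched. Thus CAG-CAT-EGFP can miss postnatal olfactory receptor neurons under P0-Cre or Wnt1-Cre while marking their neighbours, although P0-Cre with ROSA26-lacZ marks some. Results vary between laboratories, so examine each factor in the heart.

1. Hold F constant by crossing the same driver to ROSA26-lacZ, changing locus and promoter.
2. Estimate E × D as labelled endothelial cells divided by all endothelial cells at ten weeks after germline recombination. Use antibodies and Cre-negative thresholds.
3. Check R with a Cre known to act in endothelial precursors at the relevant embryonic stage.

Unless both controls approach 100%, leave that branch of the tree unresolved.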